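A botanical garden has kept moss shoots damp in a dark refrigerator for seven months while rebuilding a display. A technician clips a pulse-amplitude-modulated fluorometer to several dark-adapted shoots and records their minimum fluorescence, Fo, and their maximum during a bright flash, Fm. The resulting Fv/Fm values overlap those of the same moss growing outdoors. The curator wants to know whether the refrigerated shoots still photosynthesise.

Absorbed light goes to fluorescence, heat or photochemistry, with rate constants f, h and p. In darkness, Fo is proportional to f/(f + h + p). A saturating flash closes the reaction centres, making Fm proportional to f/(f + h). Hence (Fm − Fo)/Fm = p/(f + h + p).

The amount of photosystem II has cancelled, and nothing here requires electrons to keep moving downstream. A residue of intact centres could therefore give a normal ratio without sustained transport.

To test flow, apply the same reasoning under light. With fluorescence F and flash maximum Fm′, the operating yield is Y = (Fm′ − F)/Fm′. If both photosystems share irradiance E equally, relative electron transport is rETR = 0.5 × Y × E.

So measure rETR over nine 20-second steps, rising to light that saturates fresh moss. Call shoots active only if this rapid light curve shows measurable transport. Without it, report only persisting variable fluorescence.

The mismatch occurs in stored algae, but its frequency in moss is uncertain, so run fresh shoots alongside. Undetectable transport does not establish death.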